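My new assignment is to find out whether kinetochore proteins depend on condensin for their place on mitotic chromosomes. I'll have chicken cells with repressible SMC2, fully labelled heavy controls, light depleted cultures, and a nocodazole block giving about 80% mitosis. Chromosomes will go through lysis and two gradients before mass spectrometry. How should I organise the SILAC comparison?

Most people would first ask about incomplete isotope incorporation, but the controls are fully labelled.

What gives me pause is that I'm perturbing an object and then measuring only the copies that survive handling. Things that come apart tend to get left behind, taking their signal along. Overnight cultures of mouse gut do this: villi break off, and their gene response is missed unless someone saves the medium.

My depleted chromosomes probably come apart more readily too. If I combined equal cell numbers, I'd get about one mutant chromosome for every two controls, and unaffected kinetochore proteins would seem to need condensin. Dividing by a histone ratio afterwards might not give anything interpretable.

So the cultures will stay separate until their chromosomes are pure. I'll make about three identical preparations per condition, pool each set, and assay DNA within PicoGreen's linear range. Equal DNA masses will then go into one tube. Provided that the core histones come out roughly balanced, I'll express each kinetochore ratio relative to H4.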